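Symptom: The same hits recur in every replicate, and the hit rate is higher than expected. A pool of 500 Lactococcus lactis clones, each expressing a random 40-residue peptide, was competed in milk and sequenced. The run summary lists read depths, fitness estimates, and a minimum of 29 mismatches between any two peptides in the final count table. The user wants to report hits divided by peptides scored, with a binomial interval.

Go ahead with that calculation. Counting sequences misleads when mutation or library construction creates near-identical relatives, which can recur across replicates and make one success look like many. Such data must be clustered and counted by family. Here, even the closest peptides differ at 29 of 40 positions, so each is already a family of one. Divide the significantly rising peptides by the number scored and use the usual interval. Recurrence is expected for reproducible fitness differences. Describe the result as the fraction of detected peptides that beat the pool's mean.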